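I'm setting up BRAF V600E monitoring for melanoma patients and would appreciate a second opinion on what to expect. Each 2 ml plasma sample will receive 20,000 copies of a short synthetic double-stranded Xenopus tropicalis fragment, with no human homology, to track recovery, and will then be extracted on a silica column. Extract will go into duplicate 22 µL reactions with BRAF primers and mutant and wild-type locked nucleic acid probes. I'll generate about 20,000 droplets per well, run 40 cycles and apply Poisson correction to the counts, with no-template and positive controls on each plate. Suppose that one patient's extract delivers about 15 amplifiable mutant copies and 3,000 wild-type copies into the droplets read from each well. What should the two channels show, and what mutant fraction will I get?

I'll start with droplet occupancy. With 3,000 wild-type copies in 20,000 droplets, the mean is 0.15 copies per droplet, so about 14%, or roughly 2,790 droplets, will contain wild-type template. The 15 mutant copies will almost always land in separate droplets, and about two will share with wild type. That is comfortably within the range of Poisson correction.

Could the frog fragment interfere? Its 20,000 copies sound like a lot beside 15, but even complete recovery into one well would give only about one copy per droplet. To create a false signal, it would need to amplify with the BRAF primers and bind a probe, which is implausible without homology. To hide real copies, it would need to tie up reagents, yet each droplet contains hundreds of millions of primer molecules. Its total mass is only a few femtograms, against roughly 10 ng of human DNA per well. I can dismiss it on both counts.

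I also wonder about wild-type signal appearing in the mutant channel. Locked nucleic acid probes generally discriminate this substitution well, and any slight cross-reaction usually shifts the wild-type cluster without creating a separate mutant one. Background would need to reach several droplets per well to matter, whereas a sound assay typically gives zero or one. Wild-type-only DNA during setup will establish that limit.

I would expect about 15 positive droplets in the mutant channel and about 2,790 in the wild-type channel, including roughly two double positives, with around 17,200 negative for both. After correction, the mutant fraction is 15/3,015, or about 0.5%. Pooling the duplicates gives about 30 mutant events and a rough 95% counting interval of 0.34 to 0.71%. That is a clear detection, and the recovery correction will affect copies per millilitre but leave the fraction unchanged.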